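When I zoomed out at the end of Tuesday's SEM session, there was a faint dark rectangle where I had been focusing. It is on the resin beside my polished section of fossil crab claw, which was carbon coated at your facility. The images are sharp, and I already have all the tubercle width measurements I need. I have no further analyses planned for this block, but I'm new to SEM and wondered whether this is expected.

Yes, that's expected, and you haven't done anything wrong. The rectangle marks the area the beam scanned while you were focusing. The beam breaks down traces of hydrocarbons on the surface and in the chamber, leaving a very thin carbon-rich deposit that looks darker when you zoom out. Resin is also slightly beam sensitive and can shrink a little, which leaves a similar mark.

It doesn't suggest a problem with the coating. As the mark is on the resin and your images are sharp, your tubercle measurements are fine to use, and you can store the block as it is.

Focusing beside the specimen is a good habit to keep for future sessions, because it leaves any such marks away from the features you want to photograph.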